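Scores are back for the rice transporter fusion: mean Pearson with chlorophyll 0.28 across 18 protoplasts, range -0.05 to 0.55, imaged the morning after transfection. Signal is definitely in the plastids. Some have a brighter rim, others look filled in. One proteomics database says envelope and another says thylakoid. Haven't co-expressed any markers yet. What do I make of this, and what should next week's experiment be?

It's a plastid protein, but the compartment is unresolved. Pearson with chlorophyll can't cleanly separate envelope, stroma and thylakoid. I lean towards envelope because of the rims, with overexpression or glancing optical sections explaining the filled plastids.

Next week, I'd do this:

1. Co-express it separately with envelope (Tic40), thylakoid and stromal markers in a contrasting colour.
2. Use your usual DNA dose and a quarter dose, imaging at about 8 and 16 hours.
3. Split each between growth light and darkness, since a dark night may leave a thylakoid protein in the stroma. If only the lit fusion follows chlorophyll, and the stromal marker doesn't, score the lit cells.
4. Take line profiles through the middle of plastids in 20 dim cells per condition, and calculate Pearson with Tic40 too.

Rims tracking Tic40 in both conditions support envelope. If patterns stay mixed, check for cleaved tag by western, then blot sucrose gradient fractions alongside envelope and thylakoid markers.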